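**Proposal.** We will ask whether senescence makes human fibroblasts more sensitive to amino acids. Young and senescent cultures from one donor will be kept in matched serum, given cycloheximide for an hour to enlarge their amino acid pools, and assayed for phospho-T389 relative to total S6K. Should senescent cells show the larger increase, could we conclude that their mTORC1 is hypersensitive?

**Review.** Unequal S6K abundance is the usual objection, but your ratio allows for it. My concern is that the stimulus is a general shutdown. Such treatments move several regulators together, and groups may differ in any of them. In leaves, streptomycin given to stop photosystem repair also delays clearance of a protective pigment, apparently indirectly.

Your shutdown also lets mTORC1 inhibitors decay. If senescent cells lose them faster, you could mistake protein turnover for nutrient sensitivity.

Cycloheximide rapidly depletes the GATOR1 subunit NPRL2, whose half-life is around 15 minutes when tagged and overexpressed. Whether this drives activation in fibroblasts is unknown, but it prevents your conclusion. Please starve both cultures of amino acids for 50 minutes in dialyzed serum, add back graded amounts up to normal medium concentrations, and lyse after 10 minutes. Compare those dose-response curves, each against its own starved control.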